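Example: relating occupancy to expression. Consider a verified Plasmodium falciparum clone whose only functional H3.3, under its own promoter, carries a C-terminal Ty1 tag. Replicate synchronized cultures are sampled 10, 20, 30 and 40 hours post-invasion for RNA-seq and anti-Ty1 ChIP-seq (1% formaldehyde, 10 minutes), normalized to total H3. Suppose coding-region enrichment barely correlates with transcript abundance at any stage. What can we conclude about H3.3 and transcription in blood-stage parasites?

Normalizing to total H3 means that the signal reflects the share of nucleosomes containing H3.3, rather than nucleosome density. If transcription were the main determinant of that share, highly expressed genes should stand out at one or more of the four stages.

Could the tag have disabled the histone and made these parasites unrepresentative? Ty1 is a short epitope, and the clone completes its cycle and incorporates the protein into chromatin with no untagged H3.3 to fall back on, which argues against serious impairment. Occupancy and RNA are also measured in the same line, so modest changes in growth or expression would not erase a relationship between them. The tag would have to selectively abolish transcription-linked deposition while sparing incorporation elsewhere, and nothing here suggests that.

We can conclude that coding-region H3.3 occupancy is largely independent of gene expression, measured as steady-state transcript abundance, across the sampled blood stages. H3.3 in gene bodies is therefore not a general mark of active genes in these parasites.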